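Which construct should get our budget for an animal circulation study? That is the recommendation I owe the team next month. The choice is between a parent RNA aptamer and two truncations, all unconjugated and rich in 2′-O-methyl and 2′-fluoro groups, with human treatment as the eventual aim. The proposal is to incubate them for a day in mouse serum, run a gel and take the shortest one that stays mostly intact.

First I need to get all three constructs into several human sera. A day in mouse serum or mild human serum can conceal a severalfold stability gap, and half-lives fall more than tenfold from mild to reactive human serum. Three surviving bands would give me no grounds for calling the truncations as durable as their parent.

Alongside the mouse serum I'll use at least three separate human sera, all handled the same way and none heat-inactivated. Unconjugated pegaptanib oligonucleotide will indicate each serum's severity, without serving as a threshold. I'll incubate duplicates at 37 °C, collect at 0, 15 and 60 minutes and 4 and 24 hours, and derive half-lives from the intact fractions on denaturing gels. Anything still above half gets a lower bound, and tied bounds rank nothing.

If the sera diverge severalfold, retaining them as separate columns might clarify which construct holds up consistently against parent and reference. Circulation time also depends on clearance, so the animal study is still needed. I'll commit its budget only after seeing the human comparison.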